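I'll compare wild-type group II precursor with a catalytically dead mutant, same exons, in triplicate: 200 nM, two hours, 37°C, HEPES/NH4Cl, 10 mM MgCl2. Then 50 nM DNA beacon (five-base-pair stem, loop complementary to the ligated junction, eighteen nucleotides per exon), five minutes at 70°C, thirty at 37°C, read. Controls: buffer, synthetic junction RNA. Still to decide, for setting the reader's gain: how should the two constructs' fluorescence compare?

Expect both constructs to be bright, probably at similar levels and near the synthetic junction control. The mutant will not sit near buffer, and this beacon will not give a useful measure of splicing.

The question is whether the beacon needs an actual junction to open. It would if each half of the loop were too short to hold on alone, but eighteen nucleotides per exon is long enough for a stable DNA-RNA duplex at 37°C in this salt. Either half can outcompete a five-base-pair stem. The unspliced precursor also carries both target sequences on one molecule, so the beacon can pair with both and loop out the intron, holding fluorophore and quencher apart. The 70°C step helps by loosening the RNA structure that might otherwise hide those sites.

The amounts make this worse. With 200 nM RNA and 50 nM beacon, the mutant has enough target to bind essentially all the probe without splicing at all. Wild type may be somewhat brighter if the continuous duplex opens the beacon more fully, but that difference would not report the fraction spliced. Buffer and synthetic junction controls would both look fine, and only the mutant would reveal the problem.

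Set the gain on 50 nM beacon with excess synthetic junction, at roughly 80% of full scale, and expect both constructs in the upper part of that range.

Before running the comparison, redesign the loop with roughly seven to nine nucleotides per exon, so that stable binding depends on a continuous junction. Test candidates against 200 nM mutant precursor and synthetic junction using the same heating and annealing steps. Keep one that leaves the mutant near buffer while responding strongly to the junction, and confirm wild-type splicing on a denaturing gel.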